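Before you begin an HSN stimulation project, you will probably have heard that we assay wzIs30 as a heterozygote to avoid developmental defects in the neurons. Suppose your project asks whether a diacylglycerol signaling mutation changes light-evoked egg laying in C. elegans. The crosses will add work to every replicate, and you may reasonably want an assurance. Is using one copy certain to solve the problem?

It is a working solution and our default, though it is not guaranteed for every background. Some wzIs30 homozygotes have abnormal HSNs, with a small percentage visibly unable to lay normally. Heterozygotes have normal-looking HSNs, a judgment made by eye at the bench without counting. The cause is unknown, but one copy addresses both candidates, excess expression and a recessive mutation at or near the insertion.

1. Build a homozygous transgenic strain and a nontransgenic strain for each genotype. Make both homozygous for lite-1 and any mutation under study, so the offspring stay homozygous for those.

2. Culture at 20°C and mate transgenic males to nontransgenic hermaphrodites. This is the essential step. Merely matching homozygous stocks assumes equal damage in both, and whether some mutants are more susceptible remains unsettled. Extra damage could masquerade as faulty signaling.

3. Use a new mating for every replicate, because self-fertilization regenerates homozygotes.

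4. Dilute 100 mM all-trans retinal in ethanol to 0.4 mM in OP50 culture. Seed 200 μl per 60 mm NGM plate and grow for 24 hours at 25–37°C. Channelrhodopsin needs this cofactor, so plates without it provide your negative control.

5. Transfer late L4 hermaphrodites bearing the fluorescent marker to both plate types. The marker shows that they came from the cross, and staging keeps their ages matched.

6. After 24 hours, count eggs laid in 60 seconds of 470 nm light at 3.2 mW/cm². A single copy reliably drives laying in control animals.

7. If a response is unexpectedly weak, inspect HSN morphology in unselected animals of the assayed genotypes, since choosing healthy-looking worms could hide defects. Expect normal-looking neurons, and change the transgene if it leaves heterozygotes abnormal.

8. Base your conclusion about the mutation on the comparison between mutant and control heterozygotes, so that both groups carry one copy.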